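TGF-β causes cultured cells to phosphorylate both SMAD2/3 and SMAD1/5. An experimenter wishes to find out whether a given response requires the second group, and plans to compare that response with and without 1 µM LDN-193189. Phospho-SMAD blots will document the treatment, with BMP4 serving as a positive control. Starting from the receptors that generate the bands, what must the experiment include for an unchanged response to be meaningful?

An unchanged response argues against a requirement only if the signal was really removed. TGF-β generates that signal through two kinases in series: TGFBR1 activates ACVR1, and ACVR1 phosphorylates SMAD1/5. BMP4 does not need the TGFBR1 step, so it tests the drug under different conditions. Indeed, in MDA-MB-231 and NMuMG mammary cells, 1 µM LDN-193189 shuts off the BMP4 signal while merely weakening the TGF-β signal.

The series offers a second point of attack, TGFBR1, which SB-431542 inhibits. But TGFBR1 also phosphorylates SMAD2/3, so inhibition there must be light, and 10 µM erases both outputs.

This leads to 1 µM LDN-193189 plus SB-431542 at 0.25 µM for MDA-MB-231 or 0.125 µM for NMuMG. With 2 ng/ml TGF-β1, induced phospho-SMAD1/5 drops below detection and phospho-SMAD2 largely remains.

Other cells or ligand doses may differ. There, look for a remainder by blotting LDN-193189-treated cultures with and without TGF-β at the roughly one-hour peak, and treat these concentrations as first guesses, confirming that phospho-SMAD2 is preserved. In the two mammary lines, make the combination your default.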